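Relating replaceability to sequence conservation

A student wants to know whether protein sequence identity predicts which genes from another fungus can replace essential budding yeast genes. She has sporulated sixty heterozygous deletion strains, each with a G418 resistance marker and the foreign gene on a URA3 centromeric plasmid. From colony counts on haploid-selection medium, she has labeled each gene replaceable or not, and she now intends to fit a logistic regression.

Such labels come from judging colonies against background, which can hide weak rescue. Perhaps a third of replaceable genes get mislabeled, and even native genes can be missed. Before fitting, she should dissect tetrads for every negative on nonselective medium, with native and empty-vector controls, until about fifteen wild-type spores carry the plasmid. After a week's growth, recurring G418-resistant, Ura+, 5-FOA-sensitive spores make a gene replaceable, including small colonies and third survivors. Failed controls leave it unresolved. Because evidence is sparse and varies between laboratories, she should check how many labels change.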